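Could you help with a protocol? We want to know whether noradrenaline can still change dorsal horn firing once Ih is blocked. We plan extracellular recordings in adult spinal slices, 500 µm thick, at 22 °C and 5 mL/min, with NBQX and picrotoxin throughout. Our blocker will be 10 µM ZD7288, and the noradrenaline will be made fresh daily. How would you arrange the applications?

Your second treatment assumes that the first has finished working. When that waiting period is taken from a faster system, an effect still in progress can pass for all the effect there is. Red cell researchers meet this with Yoda1, which dehydrates cells in minutes in saline but takes hours in culture medium, probably because calcium is scarcer.

For you, the misleading precedent is the 10–20 minutes used in thin, warm slices. In yours, ZD7288 can take 70–90 minutes to remove nearly all Ih, probably partly because it enters the tissue slowly. Noradrenaline added earlier could act through the remaining current, and you would wrongly call its action independent of Ih.

Give ZD7288 for 90 minutes, measure firing in the last five as your reference, and then add noradrenaline with all blockers still present. That figure comes from very few neurons, so if you can, track Ih by voltage clamp at your own depth, temperature and flow. Set the wait by when the current has almost gone, since firing can look steady during partial block.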